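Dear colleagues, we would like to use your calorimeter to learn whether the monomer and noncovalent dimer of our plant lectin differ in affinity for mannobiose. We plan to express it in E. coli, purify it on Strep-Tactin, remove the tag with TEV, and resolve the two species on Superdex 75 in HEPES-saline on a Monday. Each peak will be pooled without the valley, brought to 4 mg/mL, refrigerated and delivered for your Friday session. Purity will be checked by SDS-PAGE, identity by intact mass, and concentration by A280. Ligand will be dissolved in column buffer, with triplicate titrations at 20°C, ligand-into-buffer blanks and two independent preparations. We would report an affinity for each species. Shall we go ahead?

The column separates monomer from dimer on Monday, but the calorimeter measures whatever is in each tube on Friday. Because the dimer is noncovalent, we have to ask whether the pools stay as we collected them. Two resolved peaks suggest that exchange is slow compared with a run of roughly an hour, which says little about four days. Concentrating to 4 mg/mL pushes the monomer towards association, while the dimer pool can shed monomers. Refrigeration may slow this, but can also shift the equilibrium.

If exchange is appreciable, both pools approach the same mixture, since they share a concentration and buffer. We could then obtain two clean, matching affinities and wrongly conclude that dimerisation makes no difference. Omitting the valley only improves Monday's purity. SDS-PAGE and ordinary denaturing intact mass both separate the subunits, A280 counts them regardless of assembly, and a second preparation would drift in the same way. The dimer could be kinetically trapped and perfectly stable, but nothing planned would tell us.

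The other risks look smaller. Superdex contains dextran, which can retard a mannose-binding lectin, so elution position is an imperfect guide to size, although two clean peaks make severe sticking unlikely. Column buffer and ligand blanks deal with dilution heats. Binding may be weak, but we have roughly 0.1 to 0.4 mM subunits for a typical small lectin, which is workable with enough ligand.

I would go ahead only after one added check. Take pilot pools through the same concentration, four-day storage and time at 20°C, then measure their composition by analytical gel filtration, ideally with light scattering, both with and without mannobiose, since binding could itself shift the assembly. If they stay distinct, report two affinities. If they interconvert, the values are only apparent affinities of mixtures. I am confident this risk needs excluding, though the exchange rate cannot be predicted from these facts.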